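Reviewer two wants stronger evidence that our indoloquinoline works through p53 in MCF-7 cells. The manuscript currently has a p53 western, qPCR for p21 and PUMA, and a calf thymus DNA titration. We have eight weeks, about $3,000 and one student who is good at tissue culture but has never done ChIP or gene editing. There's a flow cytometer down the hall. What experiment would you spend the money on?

I'd knock down p53 with siRNA and test whether the compound loses activity, since your current data don't show dependence. Intercalators that destabilize nucleosomes can raise p53 yet induce its targets independently. That may not hold for yours, so check.

Use two independent TP53 siRNAs and a nontargeting control at 10 to 20 nM, dosing 24 to 48 hours later. In three biological replicates, measure p21 and PUMA, a 48-hour viability dose response, and cell cycle by flow. Include 10 µM nutlin-3a and 10 µM etoposide (DNA damage without histone eviction) to show the knockdown blocks known p53 responses, and blot treated cells to confirm p53 stays down.

That should take five or six weeks and roughly $2,000. If knockdown fades, use a stable shRNA pool. Partial rescue is plausible for a DNA binder, and would support saying that p53 contributes to its activity.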